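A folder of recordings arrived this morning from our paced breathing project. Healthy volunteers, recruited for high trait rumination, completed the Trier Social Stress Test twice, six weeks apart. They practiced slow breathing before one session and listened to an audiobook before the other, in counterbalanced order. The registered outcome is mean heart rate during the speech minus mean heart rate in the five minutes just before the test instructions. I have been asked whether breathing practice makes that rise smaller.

Seeing high ruminators and a repeated stress test, I pause over what is being measured. If it were state rumination, I would worry that hardly anyone would rise reliably above an early baseline the second time. I would need a rating just before the stressor as well, and I could not take a racing heart as proof of rumination.

But rumination served only to select these volunteers. The outcome is heart rate, which can rise at both exposures, and its baseline sits directly before the test. The planned crossover comparison is appropriate.

I will clean the recordings, calculate the registered difference for each session and plot it by condition and visit. Then I will fit a mixed model with condition, visit and order, and a random intercept per volunteer. As in any crossover, the visit term allows for a generally smaller second response. Both sessions go in. I will report the breathing-minus-audiobook difference in beats per minute with its confidence interval, and describe it as an effect on heart rate reactivity.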